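A formula tuned on one class of things quietly assigns their properties to the next. Scaling from long polyethylene glycol chains predicts that a modest dose of short ones will clump polymer-coated beads. Far more is needed, possibly because small coils sink into the coating instead of pushing the beads together.

Likewise, copying speeds from familiar bacteria suggest that a slow grower carries nearly equal amounts of all its genes. In fact, those copied first can be abundant enough to mimic a duplication, probably because its replication is slow too.

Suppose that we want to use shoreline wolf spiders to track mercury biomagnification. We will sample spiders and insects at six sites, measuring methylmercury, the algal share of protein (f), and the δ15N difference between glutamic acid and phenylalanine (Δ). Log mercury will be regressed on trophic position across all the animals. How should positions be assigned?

The imported quantity here, corresponding to the polymer scaling or copying speed, is the conventional 7.6‰ rise in Δ per level. It suits the insects, but limited evidence puts the spider's rise near 1.9‰. A single equation would slide every spider about 0.75 down the axis. Their mercury would seem to accumulate over too few steps, exaggerating magnification from prey to spider.

Use two equations, with β = 3.4f − 8.4(1 − f) for each sample. For insects, take TP = 1 + (Δ − β)/7.64. For spiders, count the final step on its own, as TP = 2 + (Δ − β − 1.89)/7.64, and then fit the regression.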